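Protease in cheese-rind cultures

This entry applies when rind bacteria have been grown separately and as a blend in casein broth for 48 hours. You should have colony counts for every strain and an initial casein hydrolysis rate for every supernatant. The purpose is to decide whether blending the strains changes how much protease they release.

1. Grow each strain alone to densities spanning its solo and blend counts, with casein and harvest time fixed. Activity can plateau, so scaling per cell can make a declining strain look stimulated.
2. Fit activity against density n as V = un/(K + n), with plateau u and half-saturation density K. Try a proportional fit too, because saturation is not guaranteed.
3. Confirm that supernatant rates add, since proteases can digest each other.
4. Sum the curves at the blend counts to predict activity from growth alone.
5. Compare the observation with this prediction and the plain monoculture sum, which suffices if every strain stays on its plateau.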